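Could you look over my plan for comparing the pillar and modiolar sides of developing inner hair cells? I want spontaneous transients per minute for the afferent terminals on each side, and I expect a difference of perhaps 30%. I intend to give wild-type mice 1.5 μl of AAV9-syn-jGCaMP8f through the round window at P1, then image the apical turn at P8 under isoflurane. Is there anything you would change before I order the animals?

Yes, I would change the reporter. Cross floxed GCaMP6f with NeuroD1-Cre, or use Snap25-GCaMP6s. Your injection yields on the order of one detected transient for every ten in a transgenic, although that ratio is crude because the lines differ too. The virus can expose an almost total loss of activity, but it hasn't been shown to resolve a 30% difference.

The suspected cause, still unproven, is faint expression that hides small events in noise. If that is right, a side with dimmer terminals could look less active even when it isn't.

In the transgenic pups, assign each terminal to a side before looking at its trace. Record both sides with identical settings for five minutes or more, and divide each terminal's event count by the recording time. Plot those rates against resting brightness and noise to see whether visibility could explain a difference. Compare sides within each pup, and describe the results as detected rates, since the fraction captured is unknown. Order the reporter breeders for this project.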